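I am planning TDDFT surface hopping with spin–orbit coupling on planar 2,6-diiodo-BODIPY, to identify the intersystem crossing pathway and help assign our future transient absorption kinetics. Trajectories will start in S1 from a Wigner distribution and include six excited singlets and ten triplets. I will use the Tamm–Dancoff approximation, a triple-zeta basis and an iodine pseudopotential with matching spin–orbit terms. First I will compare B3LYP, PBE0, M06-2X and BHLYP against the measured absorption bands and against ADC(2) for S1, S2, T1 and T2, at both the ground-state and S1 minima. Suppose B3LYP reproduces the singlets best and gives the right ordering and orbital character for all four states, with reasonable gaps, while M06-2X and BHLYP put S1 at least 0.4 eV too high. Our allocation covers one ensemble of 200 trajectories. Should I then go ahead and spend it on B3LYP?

Intersystem crossing depends on both energy gaps and spin–orbit couplings, and in this molecule the couplings vary enormously with orbital character. Between the low ππ* states of a planar chromophore they are modest. States involving an in-plane iodine lone pair or a C–I σ* orbital can couple far more strongly, so they can control the crossing even from somewhat higher energy.

Your basis and matched pseudopotential are appropriate, and the Tamm–Dancoff approximation reduces the risk of triplet instabilities. The good S1 energy is less reassuring than it looks. TDDFT generally overestimates the bright BODIPY state, so a functional can win that comparison by placing excitations lower overall, including ones that should stay high.

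What, then, do you know about the other twelve states? You would propagate sixteen after checking four, at two geometries. With only 20 percent exact exchange, B3LYP tends to underestimate charge-transfer energies, and moving an electron from iodine into the ring has that character. Such triplets could sit just above T2 when they belong much higher, and your comparison would still look excellent. Vibrations will also stretch the C–I bonds, lowering σ* states in regions that neither minimum tests.

If those states come too close to S1, trajectories will cross through them or borrow their coupling. You would get overly fast triplet formation by a convincing but artificial route, and might then assign a transient absorption component to it. All 200 trajectories would share the error. A functional that puts S1 too high could actually do better, provided its spacings were right.

I cannot tell that B3LYP fails here, but the risk is substantial, so I would hold the allocation for now. Extend the ADC(2) comparison to the full set of states at a dozen or so Wigner geometries, including some with long C–I bonds, matching states by character and calculating their couplings to S1. Then spend the ensemble on whichever functional best places the strongly coupled triplets relative to S1.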